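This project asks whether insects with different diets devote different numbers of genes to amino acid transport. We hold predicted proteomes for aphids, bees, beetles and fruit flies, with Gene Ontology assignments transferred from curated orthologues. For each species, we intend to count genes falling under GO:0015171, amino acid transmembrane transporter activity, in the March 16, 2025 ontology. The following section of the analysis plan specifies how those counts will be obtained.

Counting will begin only after an approved term list exists. Accepting every descendant would also count glutamate-gated ion channels (GO:0004970), which this ontology wrongly files as amino acid transporters. Their ligand opens a pore for inorganic ions and is not carried across. A difference in receptor numbers could then look like dietary adaptation, even with flawless orthologue assignments.

A reviewer will receive the root and its is_a descendants, together with their definitions and directly assigned genes. Each populated term must describe movement of an amino acid across a membrane. Terms that fail will be traced upward until the incorrect relationship is found.

The approved list will equal the full hierarchy under GO:0015171, minus the GO:0004970 branch and any other rejected branches. A gene will count once if any valid, unpropagated assignment matches that list.

Counts will then be broken down by domain family to verify that recognized transporters survive and receptors do not. The size of the distortion in these insects is unknown, so we will report each species' total before and after correction.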